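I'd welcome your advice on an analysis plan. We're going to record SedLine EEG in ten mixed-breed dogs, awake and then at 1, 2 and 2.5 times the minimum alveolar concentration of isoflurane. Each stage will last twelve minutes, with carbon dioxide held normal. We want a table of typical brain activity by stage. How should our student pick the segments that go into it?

Start from the fact that your upper doses will remove much of the signal itself. Whenever that happens, "clean-looking" and "representative" can part company, because automatic checks may object to a nearly empty trace. Residual noise could be the reason, although that hasn't been tested.

If your student simply picks the segments with the least artifact, she may pass over the deepest periods, and your table will show too little suppression.

SedLine sometimes flags heavily suppressed EEG in perfectly still dogs, under isoflurane as well as sevoflurane. It doesn't do so in step with depth. With isoflurane, artifact at peak suppression tends to be below the awake value, as with propofol, while with sevoflurane it is well above. The evidence is slight and the difference unexplained, but your deepest stage could well look cleaner than the one before it.

Have her use a fixed window, such as the last five minutes of each stage, and view artifact, raw EEG, suppression ratio and muscle activity together. She can exclude flagged stretches that show movement or poor impedance. Nearly flat ones with relaxed muscles and good contact should stay in. Summarize each dog before pooling, list the minutes removed at each stage, and prepare the table with and without those removals.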